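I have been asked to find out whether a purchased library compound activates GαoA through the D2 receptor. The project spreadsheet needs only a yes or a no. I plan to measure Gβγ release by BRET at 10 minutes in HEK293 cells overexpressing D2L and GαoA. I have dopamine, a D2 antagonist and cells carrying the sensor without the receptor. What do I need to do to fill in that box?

The routine approach is to run a curve beside vehicle and dopamine, and its weak spot is that height can mislead about efficacy. In these cells a very weak agonist can match dopamine, most plausibly through amplification by efficient coupling. That varies from lab to lab, so for a ranking I would check aripiprazole first and turn to arrestin recruitment if it looked full.

But my box takes a yes or a no. A receptor-dependent rise answers the question at any height, so the routine approach will do.

I will run a dilution series with matched vehicle wells and dopamine as the positive control. I will repeat the series with the antagonist and in the cells lacking receptor, subtract each condition's vehicle signal, and confirm the outcome in independent transfections.

If the compound gives a reproducible rise that needs D2 and is suppressed by the antagonist, I will enter yes. If it stays flat while dopamine works, I will enter no for the concentrations tested.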